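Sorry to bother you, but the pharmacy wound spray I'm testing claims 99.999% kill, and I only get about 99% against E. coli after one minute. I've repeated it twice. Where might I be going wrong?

You may not be going wrong at all. A 99.999% (5 log) claim applies to particular test conditions, and your repeatable 2 log most likely reflects different ones. Check the label or ask the manufacturer for the organism, contact time, organic load and method, then consider these in order:

- One minute may be too short, especially for polyhexanide. Try 1, 5, 15 and 60 minutes.
- Broth carried over with the cells can inactivate the product, particularly dilute hypochlorous acid or hypochlorite. Its peptides consume chlorine, so a spray that passes with the standard low albumin load can fall short with broth, and in wound fluid too. To check the claim, wash the cells twice in saline.
- You may have too many cells or too little spray. Standard suspension tests typically use 80% product and a few times 10^7 CFU/mL.
- The bottle may have lost strength, so open a new one.

The quickest check is that time course with washed cells beside your usual preparation. Mix 0.1 mL of cells at about 3 × 10^8 CFU/mL, 0.1 mL of water and 0.8 mL of spray, with a water-only control. Use a validated neutraliser before plating, and keep the inoculum off the tube wall, since just 1% escaping exposure caps your result at 99%.

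If it still falls short under the manufacturer's conditions, try their reference strain, then report what you measured with your conditions stated.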